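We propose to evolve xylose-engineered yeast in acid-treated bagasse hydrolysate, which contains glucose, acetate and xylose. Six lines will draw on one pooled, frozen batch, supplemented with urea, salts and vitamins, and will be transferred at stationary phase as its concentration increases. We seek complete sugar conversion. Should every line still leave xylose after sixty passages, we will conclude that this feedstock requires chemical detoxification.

Most reviewers would ask about variation between hydrolysate lots, but your single frozen batch answers that. My concern is that failure would be attributed to a harmful treatment when the adequacy of the diet is unknown. A shortage of supporting nutrients can suppress an activity in every replicate. Erwinia bacteria in yeast paste, for example, repel fly larvae on nutrient agar but not on plain agar, probably because they need feeding before they make the cue.

Your salts base may similarly keep the yeast from showing what it can do. Xylose is the last substrate in its sequence, and lines evolved in mineral-supplemented sulfite liquor can gain tolerance yet stop before using it, probably because underfed cultures never reach the phase in which it is selected. That rests on little evidence, and for bagasse it is only a suspicion. If it holds, however, you would overstate the toxicity and recommend a needless processing step.

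Please evolve four of the six lines with 10 g/L yeast extract. Inoculate both groups equally, at OD600 0.1 or lower, and record plateau density and residual xylose at every passage. Denser growth with xylose depletion in the enriched group would indicate that the recipe was limiting. Extract need not enter the final process, as some isolates may keep their xylose use without it. Before judging detoxification necessary, screen isolates from all lines in concentrated hydrolysate with urea and minerals, ranking them by sugar left and biomass formed.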